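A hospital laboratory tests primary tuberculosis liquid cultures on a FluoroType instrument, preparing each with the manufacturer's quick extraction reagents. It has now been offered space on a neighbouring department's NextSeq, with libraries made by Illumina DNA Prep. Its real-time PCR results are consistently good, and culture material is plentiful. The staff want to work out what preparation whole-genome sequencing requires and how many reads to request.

Reads arise only from molecules that the transposase tags, and it needs double strands. Alkaline lysis separates strands, which seems to predict no library. However, tagging depends on the DNA's state after purification, and only enough of it must be usable. Purified FluoroLyse extracts, like GenoLyse extracts, can meet that condition, although nobody has established how.

It follows that the existing kit deserves a pilot. Lyse heat-inactivated, washed, DNase-treated cells and clear the debris. Precipitate with 0.1 volume of 3 M sodium acetate and about five volumes of cold ethanol, wash, redissolve, and clean with an equal volume of AMPure XP beads.

Yield measures quantity without testing function, so Xpert buffer extracts can measure high and still fail. Screen instead with a roughly 600 bp mycobacterial PCR, then judge library concentration, size, mapping and depth.

Finally, mapped bases spread across the genome, so mean depth cannot exceed reads × length × mapped fraction ÷ 4.4 million. Five million 150-base reads at 80% mapping allow 136× before losses. Evidence is sparse, so verify this on individual cultures, including weak ones.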